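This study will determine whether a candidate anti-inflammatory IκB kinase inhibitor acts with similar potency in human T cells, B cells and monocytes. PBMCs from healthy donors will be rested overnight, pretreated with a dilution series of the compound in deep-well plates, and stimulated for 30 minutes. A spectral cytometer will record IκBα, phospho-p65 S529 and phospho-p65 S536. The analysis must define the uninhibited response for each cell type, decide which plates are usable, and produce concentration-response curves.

Define the uninhibited response using 50 nM PMA alone for T and B cells, and expect essentially all of them to respond. Use 100 ng/mL ultrapure LPS for monocytes, which lack a robust PMA response at this time. Experience with cytokine assays suggests that T cells would respond only partly without ionomycin, but protein kinase C can activate IκB kinase without that second stimulus. Accepting a partial response would let faulty plates into the analysis.

1. Include vehicle, PMA and LPS wells without inhibitor for every donor on every plate, with solvent matched throughout.
2. Confirm that stimulation took place at 37°C and ended with ten volumes of fixative for 10 minutes at 37°C. Cells must then spend 30 minutes on ice in methanol-based buffer before blocking and staining.
3. After unmixing, gate single CD3-positive T cells and CD20-positive B cells. Approximate monocytes as HLA-DR-positive cells negative for both.
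4. Compare each lineage with its own vehicle well. Require falling IκBα together with rising phospho-p65, using minimum shifts established in a pilot. Work from medians and histogram shapes, because a fully responding population can overlap vehicle and look partial at a fixed cutoff.
5. Hold any plate whose inhibitor-free PMA wells contain a large unshifted T cell subset, and investigate reagent, temperature and fixation. Accept flat monocytes in those wells provided that they respond to LPS. Lymphocytes are not expected to respond to LPS.
6. For each marker, calculate percent inhibition as 100 × (S − D) / (S − V), where S, D and V are the medians for stimulus alone, stimulus with drug, and vehicle.
7. Fit curves by donor and lineage. State that potency differences between monocytes and lymphocytes may partly reflect their different stimuli.

Support for the expected control patterns is limited to few donors, overnight-cultured cells, and a single dose and time. Repeat the pilot if fresh cells or other conditions are used. The plan does not assume that ionomycin has no additional effect, or that monocytes ignore PMA through other pathways.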